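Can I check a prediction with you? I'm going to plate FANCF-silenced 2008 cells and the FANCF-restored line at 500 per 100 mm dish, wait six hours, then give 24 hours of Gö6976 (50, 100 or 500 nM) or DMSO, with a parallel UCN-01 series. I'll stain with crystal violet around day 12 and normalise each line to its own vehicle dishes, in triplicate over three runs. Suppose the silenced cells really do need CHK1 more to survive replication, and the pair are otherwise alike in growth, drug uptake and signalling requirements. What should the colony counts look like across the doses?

Let's start with what the cells experience. Without FANCF, they handle stalled forks poorly and, on your premise, lean harder on CHK1. A 24-hour exposure takes most cycling cells through S phase with that support weakened, and lethal damage then shows up as missing colonies long after washout. Normalising each line to its own vehicle removes any baseline difference in plating efficiency.

We should ask whether another target could produce the gap, since both drugs also inhibit PKC alpha and beta at these concentrations. For that to change our prediction, one line would have to depend substantially more on PKC than the other. We have a matched pair with otherwise equal signalling requirements, so any PKC toxicity should lower both curves similarly. Outside that assumption, CHK1 knockdown would help assign the target, because the two drugs share this activity.

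We could also lose the separation at either end of the range, through too little inhibition or through killing nearly everything. A tenfold span makes that unlikely at every dose, although UCN-01 may reach the floor sooner.

So we draw two curves starting at 100%, with the FANCF-silenced curve falling earlier and further. We expect a modest gap at 50 nM Gö6976 and a clearer one at 100 to 500 nM, with the restored line keeping more of its colonies but possibly declining at the top dose. UCN-01 should give the same ordering, with the curves converging if both approach zero. The silenced line should have the lower IC50 for both drugs.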